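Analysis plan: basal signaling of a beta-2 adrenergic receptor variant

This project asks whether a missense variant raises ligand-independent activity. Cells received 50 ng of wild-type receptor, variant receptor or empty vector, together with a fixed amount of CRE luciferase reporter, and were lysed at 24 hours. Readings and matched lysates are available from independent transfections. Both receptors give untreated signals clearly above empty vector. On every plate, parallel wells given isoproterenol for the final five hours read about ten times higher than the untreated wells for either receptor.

Rationale. The light in each well comes from luciferase that accumulates as expressed receptors raise cAMP and activate transcription. More active receptors yield more light as long as the pathway can respond further. When overexpression drives two variants to the upper limit, their signals converge, and a fair comparison requires a harvest at around 9 hours or less receptor plasmid.

The isoproterenol wells show that this limit has not been reached here. With the same receptors, dose, reporter and harvest time, the pathway can produce about ten times the signal being compared. A severalfold rise in basal activity would therefore be visible. We will analyze the existing 24-hour data without adding an early harvest or a dose series.

Procedure.

1. Within each transfection, we will average the untreated technical replicates for each construct. Agonist-treated wells will not enter the estimate of basal activity.

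2. We will calculate fold induction by dividing each receptor's mean by the untreated empty-vector mean from the same plate.

3. We will divide variant induction by wild-type induction, giving one ratio per independent transfection.

4. We will average the logarithms of these ratios, calculate a 95% confidence interval using the t distribution, and transform the results back to the ratio scale.

5. We will immunoblot the matched untreated lysates. If receptor abundance differs, we will report that and will not attribute the signal difference solely to activity per receptor.

Interpretation. An interval wholly above one, with comparable abundance, will support increased basal activity. A narrow interval around one will be accepted as evidence of similar activity in this assay, while a wide interval spanning one will be called inconclusive. The result will be stated for 50 ng at 24 hours in this cell line. Any extension to other cells or reporters will need its own check that the response has room to rise.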